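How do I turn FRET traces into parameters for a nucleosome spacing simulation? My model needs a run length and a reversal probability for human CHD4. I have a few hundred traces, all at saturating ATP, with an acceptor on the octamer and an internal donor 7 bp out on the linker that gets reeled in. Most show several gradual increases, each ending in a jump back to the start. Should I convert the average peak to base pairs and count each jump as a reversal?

Your donor reaches the core after only about 7 bp of travel. If it catches there and the DNA slips back, your simulation would inherit a run length and reversal probability set by the label.

Before fitting anything, compare sliding of that exact substrate with unlabelled and exit-labelled equivalents on a native gel, using the same linkers and conditions. Check product positions and calculate fraction shifted = product intensity / total nucleosome intensity. Obstruction is not well established and labs report different outcomes, so find out for CHD4.

Next, collect nucleosome-only, enzyme-only and enzyme-plus-non-hydrolysable-analogue traces. Mere binding can produce roughly half-height increases that reset equally often. Compare heights and jump frequencies within one octamer labelling class, omitting blinks and bleaching, and assign only the excess to hydrolysis.

If the label reduces sliding, take neither parameter from these data. Remeasure using an exit-side donor and a long entry linker. Just moving the donor outward will not settle it, since blockage and continued travel both predict a similar, later peak. If sliding is unaffected and jumps require ATP, modelling reversal is defensible.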